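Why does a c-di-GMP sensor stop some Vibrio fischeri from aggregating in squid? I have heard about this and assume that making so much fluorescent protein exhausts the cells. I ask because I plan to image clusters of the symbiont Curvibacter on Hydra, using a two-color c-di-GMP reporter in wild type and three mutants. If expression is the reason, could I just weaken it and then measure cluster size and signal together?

Expression burden is one candidate, but the reason has not been settled. Plasmid loss or another feature of the construct could also be responsible, so weaker expression is not an assured fix.

The effect itself is clear. High-c-di-GMP V. fischeri lacking six phosphodiesterases aggregates in squid with constitutive GFP but forms small, diffuse groups with pFY4535, a sensor that works in culture. That has not been established for Curvibacter, so begin with a comparison that is useful whatever the cause.

Colonize separate polyps with a GFP-only version of each strain, and use them for morphology. Run the reporter versions at the same dose and time point, with enough polyps to see how much cluster area, number and compactness normally vary. Do the strongest-signal strain first, then the rest, as normal wild-type clusters do not clear the mutants.

When a strain's versions match, outline its clusters in the constitutive channel and report responsive over constitutive fluorescence, each background-subtracted, as a relative reading. When they differ, try plain mCherry. If GFP proves the outlier, use mCherry as your reference, and if the reporter does, withhold that strain's reading on Hydra.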